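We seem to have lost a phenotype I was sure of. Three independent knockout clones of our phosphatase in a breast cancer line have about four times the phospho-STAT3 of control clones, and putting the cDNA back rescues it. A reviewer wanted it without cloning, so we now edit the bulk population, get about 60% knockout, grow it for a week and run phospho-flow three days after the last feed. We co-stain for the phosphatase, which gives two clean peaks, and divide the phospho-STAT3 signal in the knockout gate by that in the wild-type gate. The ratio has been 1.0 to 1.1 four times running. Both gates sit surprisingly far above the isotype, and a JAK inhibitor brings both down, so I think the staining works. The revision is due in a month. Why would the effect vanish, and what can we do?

My best bet is that the phenotype is still there, but the knockout cells secrete something that activates STAT3 in their wild-type neighbors. After three days in shared medium, both gates would be high and the ratio would be one. IL-6 family cytokines are the first suspects.

Run unmixed control-edited cells beside the pool, matched for density and feeding, and compare absolute phospho-STAT3, using the JAK inhibitor as your floor. If the pool's wild-type gate exceeds the separate control, that supports the idea. Meanwhile, put pool or clone conditioned medium on parental cells for 20 to 30 minutes, against control conditioned medium. If activity transfers, measure IL-6 and try blocking IL-6 or gp130.

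If the separate controls are equally high, crowding or spent medium may be masking the difference. Repeat at lower density, a few hours after washing and refeeding, which may also separate the gates in the pool. If there is still no difference while the clones behave, the phenotype may need longer than a week to develop.

For the revision, compare separately grown knockout and control pools, ideally with two guides and cDNA rescue. That answers the reviewer without cloning, so start those edits now.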